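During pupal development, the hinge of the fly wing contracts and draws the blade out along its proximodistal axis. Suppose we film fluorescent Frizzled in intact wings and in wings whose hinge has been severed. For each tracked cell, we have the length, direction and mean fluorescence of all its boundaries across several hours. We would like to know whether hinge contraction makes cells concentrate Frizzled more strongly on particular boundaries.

Begin with what one cell contributes. A boundary's orientation θ, measured from the proximodistal axis, repeats every 180°. The simplest description of intensity peaking at orientation φ is thus

I(θ) = m + A·cos2(θ − φ) = m + a·cos2θ + b·sin2θ.

Protein sorting changes A, whereas turning the pattern changes φ. A conventional score for enrichment on boundaries perpendicular to the wing axis measures −a = A·cos2δ, where δ is the peak's offset from that perpendicular. Deformation can alter δ, and an offset of 30° costs half the score without any protein leaving a boundary.

Squaring and adding the coefficients eliminates the angle, leaving A = √(a² + b²). The essential step is to do this for each cell and frame before averaging. Coefficients from differently oriented cells partly cancel, so an amplitude built from their means still depends on alignment.

The analysis follows from this.

1. Match reporter dosage and imaging, synchronise the movies, and verify timing against an event unaffected by severing.
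2. Plot cell elongation and the orientations of cells and boundaries, to locate periods when geometry differs.
3. Fit every cell. Compare A and dA/dt, together with mean boundary density, using pupae as replicates.
4. Since squaring turns noise into positive amplitude, permute intensities among each cell's boundaries to obtain a floor for each treatment.
5. Recover δ = ½·atan2(−b, −a), then compare |δ| and A·cos2δ. An effect confined to these suggests reorientation.
6. On boundaries parallel to the pull, relate lengthening rate to intensity change. Enrichment driven by stretch should outpace that in severed wings of equal age, while equal density suggests that dilution is being offset.

The geometry is general, but the biological evidence is sparse and does not all agree. Use the last step to check how your wings respond, and state confidence intervals rather than declaring Frizzled insensitive to force.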